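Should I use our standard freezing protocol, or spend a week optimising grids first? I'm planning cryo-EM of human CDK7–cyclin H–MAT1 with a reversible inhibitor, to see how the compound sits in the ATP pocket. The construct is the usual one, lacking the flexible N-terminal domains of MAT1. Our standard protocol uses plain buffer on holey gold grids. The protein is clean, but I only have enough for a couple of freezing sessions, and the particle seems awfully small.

Use your standard protocol. Your construct settles it, because CDK7–cyclin H–MAT1 without those flexible MAT1 domains is known to behave well in plain buffer.

There is a reason to pause over particles of this kind. Truncated CDK11B–cyclin L2–SAP30BP, another small complex, can adopt an extreme preferred orientation on conventional grids. The absent views smear the reconstruction, and clean protein is no protection. If I expected that, I would freeze grids with and without 200 µM of the published 21-residue cryo-peptide and compare their coverage in 3D, since it isn't settled how much the peptide itself helps.

However, the severity of the bias depends on the particle's surface, so belonging to the same family doesn't mean sharing the problem. You have a construct with a good record, and a week of additive trials would only use up scarce protein. Run live 2D classification and 3D refinement on the first 500 or so movies, as you would at the start of any such session. Add your inhibitor, freeze in plain buffer and go ahead.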